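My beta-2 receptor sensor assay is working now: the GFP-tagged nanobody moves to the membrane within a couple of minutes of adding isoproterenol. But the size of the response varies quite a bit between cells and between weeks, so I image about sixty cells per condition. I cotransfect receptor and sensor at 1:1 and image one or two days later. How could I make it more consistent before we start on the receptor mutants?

The likeliest cause is variation in the ratio of receptor to sensor. Cotransfection gives each cell a different mix, and excess sensor stays in the cytosol and masks recruitment. I'd make these changes, in order:

1. Use less sensor. Try receptor to sensor DNA ratios of 3:1, 5:1 and 10:1 at constant total DNA, and choose the dimmest sensor that images well.
2. Measure surface receptor in each cell, for example with an N-terminal FLAG or SNAP tag and a cell-impermeant far-red label. Analyze cells within preset receptor and GFP ranges, so that poorly trafficked mutants aren't mistaken for poorly activating ones.
3. Fix the timing at about 24 hours, and keep seeding density, passage range and imaging temperature constant.
4. Use a saturating dose of isoproterenol, typically 10 µM, made fresh with ascorbate because it oxidizes readily.
5. Measure the fractional loss of cytosolic fluorescence against each cell's own baseline, which is less sensitive to shape and focus than membrane intensity.

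As a quick check, plot response against starting GFP brightness in your existing images. If bright cells respond least, excess sensor is probably the problem. If the spread persists after these changes, make a stable, low-expressing sensor line and transfect only the receptor.

For the mutants, run wild type in every session and treat at least three independent transfections as your replicates.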